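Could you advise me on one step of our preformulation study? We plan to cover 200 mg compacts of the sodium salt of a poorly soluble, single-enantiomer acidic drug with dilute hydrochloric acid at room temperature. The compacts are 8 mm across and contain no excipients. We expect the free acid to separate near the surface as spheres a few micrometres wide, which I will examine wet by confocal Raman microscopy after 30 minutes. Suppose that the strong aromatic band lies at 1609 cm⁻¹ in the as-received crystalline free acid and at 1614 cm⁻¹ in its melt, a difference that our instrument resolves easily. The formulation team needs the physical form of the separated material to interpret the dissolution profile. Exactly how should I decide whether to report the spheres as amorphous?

It would be natural to call the spheres amorphous if their band matches the melt at 1614 cm⁻¹. That outcome is plausible, because the salt dissolves quickly and acidification can create enough supersaturation to separate drug-rich droplets. However, the same supersaturation drives crystallisation, and droplets can crystallise within 30 minutes while keeping their outline. Roundness therefore cannot decide the matter.

Could the band mislead you too? Resolution is adequate and there are no excipients to interfere. Residual salt should be recognisable from its carboxylate bands. But an aromatic frequency reflects the ring's local surroundings rather than long-range order. You have only one crystalline reference, and another polymorph or a hydrate formed in water could also lie near 1614 cm⁻¹. The shift would show a difference from the starting crystal without establishing the absence of a lattice.

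Order needs its own test, and drying the spheres for diffraction could change their form. Polarised light can test them wet, although very small crystallites may show little birefringence, so it needs support from the whole spectrum.

At 30 minutes, I would transfer some spheres in their own liquid to a glass slide, away from the birefringent compact. Examine about twenty between crossed polars while rotating the stage, then record their full Raman spectra, including the lattice region if accessible. Report them as amorphous at that time only if they stay dark and show broad, melt-like bands throughout, without sharp lattice peaks, allowing for water shifting the carbonyl band. Birefringence, including a Maltese cross, or sharp new bands indicates order even at 1614 cm⁻¹. Report ambiguous cases as unassigned.

I think an amorphous phase, possibly liquid, is somewhat more likely, but I would trust that assignment only when both observations agree. Keep the laser power low, since heating could melt or transform the spheres.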